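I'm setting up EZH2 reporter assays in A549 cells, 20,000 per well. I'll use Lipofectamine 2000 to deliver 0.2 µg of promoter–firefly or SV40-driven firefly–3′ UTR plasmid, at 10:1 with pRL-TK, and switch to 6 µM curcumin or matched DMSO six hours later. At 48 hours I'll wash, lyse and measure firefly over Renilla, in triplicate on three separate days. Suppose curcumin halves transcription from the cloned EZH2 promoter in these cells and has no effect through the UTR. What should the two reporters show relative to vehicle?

The straightforward expectation is that the promoter reporter's firefly-to-Renilla ratio falls to about half of vehicle, while the UTR reporter stays unchanged. Curcumin goes on before much luciferase has accumulated, and firefly turns over within hours, so the reading at 48 hours should reflect the reduced transcription. Renilla corrects for differences in transfection and cell number.

Curcumin could in principle shift the ratio by itself, since it absorbs blue light and might inhibit a luciferase or alter expression from the vectors. For optical or enzyme interference to rival a twofold change, a substantial amount would have to reach the reaction. You start with only 6 µM, much of which degrades in culture, then wash the cells and dilute what remains in lysis buffer and assay reagent. That should leave roughly submicromolar levels, too little for appreciable light absorption and unlikely to inhibit either enzyme much. An effect on the TK or SV40 promoter is harder to exclude in advance, but there is no particular reason to expect a large one at this modest dose. Your design also has a built-in check: both reporters use the same luciferases and pRL-TK, so a general effect would move the UTR ratio too.

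The straightforward expectation holds. With each day's values normalized to its own DMSO wells, expect about 0.5 for the promoter reporter and about 1.0 for the UTR reporter.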